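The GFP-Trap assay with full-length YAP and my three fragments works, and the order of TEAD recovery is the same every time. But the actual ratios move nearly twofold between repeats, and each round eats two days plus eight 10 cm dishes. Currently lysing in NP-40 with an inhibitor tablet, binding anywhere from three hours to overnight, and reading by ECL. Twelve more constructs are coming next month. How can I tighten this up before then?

I'd fix binding at one hour and replace ECL with a linear readout. Variable binding time and ECL's narrow range are your likeliest sources of scatter. With twelve more constructs coming, I'd also move to a LUMIER-style plate assay, which measures luciferase-tagged TEAD on your existing GFP baits.

- Cotransfect each bait with NanoLuc-TEAD in triplicate 24-well cultures of 293T cells, starting with 200 ng bait and 20 ng prey. Tag TEAD at its N-terminus, away from the YAP-binding domain.
- After 24 to 48 hours, lyse in 150 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with your inhibitor tablet. Add phosphatase inhibitors if your tablet lacks them, since YAP phosphorylation affects its partners. Clear the lysate and save 10% as input.
- Bind for one hour at 4 °C in GFP-Trap plates or on 5 µl of magnetic beads, then give four identically timed washes.
- Read captured GFP fluorescence, then luminescence. Subtract the GFP-only background, divide by captured bait and input luminescence, and express everything relative to full-length YAP on the same plate.

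That takes about half a day from lysis. Validate it now with your four existing baits on three separate days, adding YAP S94A as a binding-deficient control. If the ranking holds and repeats agree within about 20%, you're ready. Blot each new construct once, before and after the binding hour, because cleaved GFP still fluoresces and would inflate your bait reading. If a fragment fades in the lysate, try 20 µg/ml MG132 in all samples, since tablets inhibit the proteasome poorly.

If you need endogenous TEAD or can't clone in time, keep the blot but use two-colour near-infrared detection, dividing TEAD by bait in each lane. Run a dilution series to confirm linearity, and try one 6 cm dish per construct. If scatter persists, split one lysate into three pull-downs: disagreement points to washing or bead loss, while agreement points to the cultures.

Whichever route you take, seed by cell count and harvest at the same confluence, because density strongly affects YAP phosphorylation and localisation.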